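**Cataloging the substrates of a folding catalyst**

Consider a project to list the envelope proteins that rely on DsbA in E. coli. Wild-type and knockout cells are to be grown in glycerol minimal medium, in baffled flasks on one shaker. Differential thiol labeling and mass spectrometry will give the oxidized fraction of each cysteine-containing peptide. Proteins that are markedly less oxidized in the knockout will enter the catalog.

This design finds some substrates but can miss others. OmpA and certain other envelope proteins retain substantial oxidation in an aerated knockout, and much of it depends on the oxygen available during growth. Sharing a shaker does not help, since the knockout still receives that oxygen. The residual bonds would be simple chemical background, should direct oxidation by air prove to be their source.

The better design has four cultures: each strain in a flask, and each in a completely full 15 mL screw-cap tube. Collect them directly into ice-cold trichloroacetic acid at a final 10% (w/v), then lyse and label them uniformly in air. For each peptide, subtract knockout oxidation from wild-type oxidation, separately for flasks and tubes. A masked substrate gives a larger difference in the tubes.

The masking need not be equal in every background or growth phase. Before committing instrument time, therefore, grow the four cultures in duplicate and examine OmpA by thiol-alkylation gel shift. Given a wider gap in tubes and a wild type that remains oxidized, build the catalog from both conditions.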